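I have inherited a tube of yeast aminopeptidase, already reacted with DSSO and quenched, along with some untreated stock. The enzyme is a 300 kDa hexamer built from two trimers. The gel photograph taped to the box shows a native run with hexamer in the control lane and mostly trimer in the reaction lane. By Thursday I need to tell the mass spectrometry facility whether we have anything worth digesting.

What I need to know is whether there are trimers in the tube. The photograph only shows what survived electrophoresis, and a loosely joined complex can split in a gel after DSSO treatment despite being assembled beforehand. The evidence for that behavior is narrow, so I must test this enzyme directly.

I'll inject stock and reaction at similar concentrations onto one size-exclusion column, in physiological buffer, using a resin that separates 150, 300 and 600 kDa. Shape affects retention, so the stock defines where hexamer belongs.

If the reaction elutes there too, I'll collect it and digest it. Seeing trimers again on a gel of that peak wouldn't change my answer. If there are extra peaks, I'll save the cleanly separated hexamer and give up only if there is too little. Should the stock also fall apart on the column, I'll need a different solution measurement at our working concentration.

I should also warn the facility that links between trimers may be scarce. A small or lysine-free contact offers little to bridge, however well the chemistry worked.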